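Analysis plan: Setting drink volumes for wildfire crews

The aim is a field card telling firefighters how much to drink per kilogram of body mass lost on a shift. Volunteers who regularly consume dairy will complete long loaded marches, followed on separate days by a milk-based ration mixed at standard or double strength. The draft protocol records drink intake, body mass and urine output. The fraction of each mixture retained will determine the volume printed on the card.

Water that never appears as urine may still leave in stool. Following heavy exertion, even habitual milk drinkers can malabsorb a concentrated mixture, so urine alone could overstate its benefit and distort the card.

We will therefore weigh stools after each mixture. Each volunteer's retained fraction will be (water consumed − urine − stool water − sweat and respiratory losses)/water consumed, with stool water determined by drying samples. Volumes will rest on these fractions. If a mixture causes diarrhoea, we will reconsider its strength before advising anyone to drink more.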